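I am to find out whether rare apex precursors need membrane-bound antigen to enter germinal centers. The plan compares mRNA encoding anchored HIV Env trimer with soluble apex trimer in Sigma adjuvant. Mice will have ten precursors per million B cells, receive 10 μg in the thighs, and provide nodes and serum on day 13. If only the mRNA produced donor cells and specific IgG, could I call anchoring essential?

I would be explaining a failure by one property of a candidate, having tried it under just one setting shared with a quite different rival. Settings are seldom neutral, and a poor fit can pass for an inherent defect. I'm reminded of gene-finding software, where the customary length of DNA around training genes can cost one program accuracy and leave another unharmed. The reason is unknown, but the comparison is skewed regardless.

For me, the unexamined setting is the injection site. This soluble formulation gives almost no rare-precursor response or specific IgG from muscle, so both my readouts would agree, and I would announce a requirement for anchoring that doesn't exist. The identical dose primes when given intraperitoneally.

My real test of soluble antigen must therefore be intraperitoneal. Each mouse will get 10 μg in 100 μL of PBS plus 100 μL of adjuvant, mixed for 25 minutes or more, and I'll look for epitope-specific donor cells in splenic germinal centers on days 8 and 13. Any remaining gap from mRNA will reflect route, tissue and effective dose as well as anchoring. I'll keep thigh-injected protein as a third group, to show what the route alone costs.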